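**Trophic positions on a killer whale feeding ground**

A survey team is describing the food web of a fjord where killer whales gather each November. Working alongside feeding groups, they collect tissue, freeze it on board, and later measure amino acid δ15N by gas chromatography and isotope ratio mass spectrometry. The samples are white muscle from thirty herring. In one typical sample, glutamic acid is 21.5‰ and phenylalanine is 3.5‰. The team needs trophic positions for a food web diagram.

The choice of equation depends on whose tissue was analyzed. In cetaceans, the glutamic acid–phenylalanine gap widens less per step than the standard equation assumes, leaving killer whales about two levels too low. For their skin, one would try the proline form, TP = 1 + (Pro − Phe − 3.1)/4.5. Its record across laboratories is mixed, so it must be checked against known diets and used for comparisons only within one population and tissue.

These samples, however, are herring muscle. The standard equation generally suits plankton-feeding fish, and being hunted by whales does not alter that. Proceed as usual:

TP = 1 + (Glu − Phe − 3.4)/7.6

For the sample given, TP = 1 + (21.5 − 3.5 − 3.4)/7.6, or about 2.9.

Repeat this for each fish, excluding peaks too small to replicate well, and propagate the uncertainty in both the measurements and the constants. As a routine check, compare the answer with the diet. A fish living mainly on herbivorous copepods should lie near 3, as this one does.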